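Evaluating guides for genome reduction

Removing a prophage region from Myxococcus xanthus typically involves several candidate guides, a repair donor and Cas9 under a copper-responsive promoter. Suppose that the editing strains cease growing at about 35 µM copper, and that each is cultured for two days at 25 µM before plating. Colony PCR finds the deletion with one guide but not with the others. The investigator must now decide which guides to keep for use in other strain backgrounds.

Retest the unproductive guides with a pulse before discarding them. Growth arrest marks the limit for continuous Cas9 expression, but cells survive brief induction well above it, and weak guides may need that extra Cas9. Expose washed cells to about five times the arresting concentration, here 175 µM, for one generation, about four hours. This is well below the roughly 500 µM that wild-type cells tolerate. Plate without copper and screen about 300 colonies per guide. Evidence is sparse and some guides still fail, so include mild induction for comparison.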